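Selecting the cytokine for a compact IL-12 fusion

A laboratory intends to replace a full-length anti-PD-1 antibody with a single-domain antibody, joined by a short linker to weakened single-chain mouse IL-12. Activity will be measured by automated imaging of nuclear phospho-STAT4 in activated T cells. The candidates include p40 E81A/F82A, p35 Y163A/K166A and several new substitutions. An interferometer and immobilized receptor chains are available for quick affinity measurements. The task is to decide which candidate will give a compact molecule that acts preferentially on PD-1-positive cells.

Begin with candidates that bind intact cells poorly yet remain able to signal, which here puts p40 E81A/F82A first. Anti-PD-1 fusion greatly increases this mutant's potency on PD-1-positive reporters and also rescues it on activated primary CD8 T cells. By contrast, p35 Y163A/K166A gains essentially nothing from targeting on the reporters. It binds isolated IL-12Rβ2 poorly, so an interferometer would make it look suitable, but it still binds cells well. Single-chain measurements are useful for locating a defect and can mislead when used to choose a fusion partner.

Whether cell binding predicts rescue with new substitutions or a different geometry, such as this compact one, is not established. The following procedure therefore uses binding to set priorities and activity to decide.

1. Prepare the new mutants and wild-type IL-12 without the PD-1-binding domain. On PD-1-positive cells, that domain would obscure differences in cytokine binding.

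2. Compare their binding by flow cytometry on intact cells expressing both IL-12Rβ1 and IL-12Rβ2. Place those with a large loss beside the p40 mutant at the head of the list, and retain the rest as later options.

3. Confirm that the leading candidates give some signal at high concentration. Anchoring cannot compensate for a complete inability to signal.

4. Build each twice, once with the anti-PD-1 domain and once with an irrelevant single-domain antibody, keeping the linker and orientation identical.

5. Titrate each pair on IL-12-responsive T cells with high, unblocked PD-1, extending the series until nuclear phospho-STAT4 appears. The targeting advantage is lost when PD-1 is absent or blocked.

6. Compare the curves within each pair. A clear potency increase with targeting demonstrates rescue, even if it falls short of wild type. Curves that overlap indicate no rescue on those cells, however brightly the fusion stains them.

Build the p40 pair first, and adopt the compact format once its targeted member shows that increase.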